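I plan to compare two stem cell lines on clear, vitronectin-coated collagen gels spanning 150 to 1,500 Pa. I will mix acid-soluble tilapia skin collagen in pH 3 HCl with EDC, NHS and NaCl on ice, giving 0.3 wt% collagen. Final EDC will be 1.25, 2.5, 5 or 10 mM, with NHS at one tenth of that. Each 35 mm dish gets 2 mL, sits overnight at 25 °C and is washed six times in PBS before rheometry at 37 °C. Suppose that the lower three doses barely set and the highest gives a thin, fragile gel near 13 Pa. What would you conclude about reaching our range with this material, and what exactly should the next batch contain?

Does 13 Pa mark this material's limit? My lowest target is 150/13, or about twelve times, higher. But gelation only began at my top dose, so I have found a threshold, above which stiffness can rise steeply.

Wasn't EDC already in excess? Collagen at 3 g/L with roughly 1.2 mmol of carboxyls per gram gives 3 × 1.2 = 3.6 mM, so nominally it was. However, the acid that keeps collagen dissolved also protonates its amines and speeds EDC hydrolysis. Much of my 10 mM probably never made a crosslink.

Should I raise the pH, then? Coupling would improve, but approaching neutrality invites fibrils and cloudiness. More collagen might help, but would make mixing harder before I had tested the simpler explanation.

Could I have melted it? Tilapia collagen unfolds in the low to middle thirties in acid, so 25 °C should be tolerable. Rheometry at 37 °C could weaken a lightly crosslinked gel, but cannot explain poor setting beforehand. Likewise, washing could thin the gel by removing unattached collagen, which again points to too few crosslinks.

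What else might more EDC do? It could set the mixture before pouring, or consume carboxylates that integrins recognise. Mixing on ice slows the former, vitronectin supplies separate attachment sites, and six washes should remove most soluble residue.

I conclude that the range remains open. My next batch will contain 0.3 wt% collagen in pH 3 HCl with unchanged NaCl, and EDC at 10, 20, 40, 80 and 160 mM, paired with NHS at 1, 2, 4, 8 and 16 mm concentrations in the same millimolar units. Casting and washing stay the same. I am fairly confident of passing 150 Pa, but unsure about 1,500 Pa. As my one precaution, I will measure washed gels at 25 °C and again after a day at 37 °C, in case they soften at culture temperature.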